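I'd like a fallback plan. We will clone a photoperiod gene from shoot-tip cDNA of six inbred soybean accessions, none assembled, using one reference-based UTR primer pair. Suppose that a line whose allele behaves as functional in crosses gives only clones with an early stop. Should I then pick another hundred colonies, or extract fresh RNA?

Both options send the sample through the same selective step again. When recovery depends on sequence, a plentiful molecule can stay hidden through any number of repeats. One microRNA counting panel can overlook miR-124 even in neurons dominated by it. Nobody knows why, but quantitative PCR detects it.

In your case, an intact transcript might amplify poorly, leaving a truncated one to fill the plates and make a sound allele look broken.

Change the forward primer instead. Inbreeding doesn't prevent a plant from expressing duplicated first exons, and when their 5′ UTRs differ, the primer can determine which you mostly clone. Don't wait for trouble: use two non-overlapping forward primers on all six lines, one near the start codon and one upstream, each separately with the same reverse primer. Score about twelve clones per reaction. If different forms appear, sequence the genomic locus, including upstream DNA, and identify the copy behind each before settling on a sequence.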